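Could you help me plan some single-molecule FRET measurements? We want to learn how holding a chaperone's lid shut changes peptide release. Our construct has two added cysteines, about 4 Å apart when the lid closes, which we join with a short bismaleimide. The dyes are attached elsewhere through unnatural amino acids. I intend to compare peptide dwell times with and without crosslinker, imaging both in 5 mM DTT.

Expect many untreated molecules to have their lids tied shut already, because such close cysteines can oxidize to a disulfide that routine DTT may leave intact. Establish your free-lid baseline first. Measure release at 0, 10, 25, 50, 100 and 150 mM fresh DTT for untreated, crosslinked and cysteine-pair-free protein. Reduction spares the bismaleimide bridge, so changes unique to the untreated sample suggest disulfide opening. Image both samples at the lowest concentration where their difference levels off, since washing DTT away permits relocking. Evidence for such resistance comes from one helicase, so find your chaperone's own threshold.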